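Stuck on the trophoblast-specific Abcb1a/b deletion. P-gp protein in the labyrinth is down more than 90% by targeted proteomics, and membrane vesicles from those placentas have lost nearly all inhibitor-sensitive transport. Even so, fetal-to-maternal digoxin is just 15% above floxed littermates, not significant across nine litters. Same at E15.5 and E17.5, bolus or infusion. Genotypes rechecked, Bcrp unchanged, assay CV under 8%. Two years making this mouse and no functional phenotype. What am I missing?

My best bet is that the mouse works and digoxin is the limitation. Even complete P-gp loss raises its fetal exposure only about 1.4-fold at steady state, or twofold after a bolus. Mouse placental P-gp lies between two syncytial layers joined by gap junctions. Narrow, poorly membrane-permeable drugs like digoxin probably bypass it through these, though the route is unproven, so transport can vanish in vesicles while fetal levels barely move. Switch to bulky, lipophilic paclitaxel, which should shift severalfold.

Next comes P-gp that your Cre spares. Yolk sac endoderm and fetal tissues lose it in a global null but keep it in yours. Residual labyrinth protein is unlikely to matter, given the vesicle data.

To separate these, give mixed litters vehicle or oral valspodar at 50 mg/kg two hours before intravenous probe, using maternal brain to confirm inhibition. Run digoxin and paclitaxel. Start with four or five litters per arm, sample at one hour, and compare genotypes within each dam. Collect yolk sac and amniotic fluid too.

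A clear genotype effect with paclitaxel alone means the probe was the problem. Quantify it in E17.5 fetal plasma after infusing about 3 µg/h subcutaneously for 48 hours, correcting for fetal and maternal protein binding. If inhibitor still raises the fetal-to-maternal ratio in conditional nulls, suspect spared P-gp and stain the yolk sac first.

If neither happens, benchmark your assay in global heterozygous intercrosses. Check the confidence interval on that 15% as well, since it may include the modest rise expected from complete loss. A small trophoblast contribution to digoxin exclusion is itself publishable with validation this good.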